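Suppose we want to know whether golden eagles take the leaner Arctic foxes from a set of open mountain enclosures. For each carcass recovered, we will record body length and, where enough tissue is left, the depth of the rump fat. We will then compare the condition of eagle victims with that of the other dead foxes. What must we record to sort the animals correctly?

Start from what reaches the examination table. A carcass carries the marks of death, altered by whatever feeding followed.

First, some captive Arctic foxes killed by golden eagles have punctures across the back of the neck and shoulders and none in the skull. Sorting by skull wounds puts these victims in the comparison group, which can blur a real difference in fat. It follows that you must skin the neck and shoulders too, looking for punctures and the trauma around them.

Second, some victims have feathers in the mouth, even when mostly eaten. So open the jaws and keep any feathers for identification. Nobody knows how often scavenging alone leaves them there, so they justify further inquiry but cannot assign a group.

Third, feeding removes evidence. Most of a fox can disappear in about four hours, and a stripped carcass may show no talon marks. Recovery must therefore be prompt, and an unmarked remnant cannot automatically join the other deaths.

Compare fat only among foxes whose cause is supported by wounds, tracks, images or other diagnostic findings, and report the remainder separately.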